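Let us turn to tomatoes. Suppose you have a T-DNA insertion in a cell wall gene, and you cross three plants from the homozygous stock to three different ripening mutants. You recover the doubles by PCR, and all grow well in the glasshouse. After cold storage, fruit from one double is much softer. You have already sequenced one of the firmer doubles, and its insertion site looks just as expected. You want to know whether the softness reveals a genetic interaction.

Before answering, sequence the other two. Those three parents could give identical PCR bands although one carried a large duplication beside the insertion, with no visible effect until the fruit was chilled. We do not know how common that is, so we check each line.

Take long reads, assemble each locus, and divide local depth by the genome-wide median across several hundred kilobases on both sides. One is normal, one and a half suggests a heterozygous duplication, and two a homozygous one. If you find one, ask whether softness is inherited with it.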